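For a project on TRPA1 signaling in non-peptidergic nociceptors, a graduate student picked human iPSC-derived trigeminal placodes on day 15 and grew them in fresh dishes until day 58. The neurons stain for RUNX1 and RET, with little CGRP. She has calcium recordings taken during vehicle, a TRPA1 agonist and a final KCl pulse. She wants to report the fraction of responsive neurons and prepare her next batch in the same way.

Her preparation fits her purpose. Separating placodes from the flat cells around them is a problem when an experiment needs peptidergic neurons, because CGRP fades once those neighbors are gone. For an assay of inflammatory CGRP release, she would have to replate the entire culture. Her project, however, concerns non-peptidergic nociceptors, which are exactly what picking produces. Persistent RUNX1 and RET with little CGRP at day 58 support that identity.

She can analyze the recordings in the ordinary way. She should set a response threshold from baseline noise and the vehicle period, identify viable neurons by their appearance and KCl response, and divide the number of those responding to the agonist by the total. Each differentiation should contribute its own fraction. Something a little under half would be unsurprising, although that expectation has limited support and her own repeats will be the better guide.

She should pick the next batch as planned, since keeping the flat cells would favor a subtype she is not studying.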